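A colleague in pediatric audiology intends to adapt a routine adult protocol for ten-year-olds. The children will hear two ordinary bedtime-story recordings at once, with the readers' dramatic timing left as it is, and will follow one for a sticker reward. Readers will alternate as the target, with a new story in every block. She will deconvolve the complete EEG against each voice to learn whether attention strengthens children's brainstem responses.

The plan needs two revisions. Alternating readers leaves the stories unmatched, and one reader's stories can yield unequal brainstem responses even in passive listening. Each passage should be followed once and ignored once, with order counterbalanced.

The pauses also need attention. In normal-hearing adults hearing two resynthesized audiobooks in both ears, gaps of just half a second evoke cortical responses that change with attention. Deconvolution converts them into a slow shift spanning zero lag, which can look like a brainstem difference. That is good reason to check children hearing natural recordings, but the adult threshold of 490 ms may not suffice, and shorter gaps cannot be presumed harmless.

She should average unmasked EEG around pauses grouped by length, and set the threshold to include those that evoke a response. She should then zero the EEG during either reader's qualifying pauses, retaining the timing, and derive both waveforms from it. If a shift persists at long negative lags, masking the response to resumed speech is the first thing to try. I recommend proceeding with these changes and interpreting wave V only when the baselines agree.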